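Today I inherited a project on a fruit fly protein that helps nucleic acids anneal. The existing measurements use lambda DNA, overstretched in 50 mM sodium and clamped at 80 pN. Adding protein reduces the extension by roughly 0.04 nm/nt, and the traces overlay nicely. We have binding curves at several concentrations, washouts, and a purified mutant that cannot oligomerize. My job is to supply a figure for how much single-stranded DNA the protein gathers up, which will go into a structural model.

Before I supply a number, I need to account for the other strand. It is probably still attached, peeled and slack. If this protein couples it to the taut strand, each will feel 40 pN and the tether will shorten without compaction. That would give nicely overlaying traces too.

First I'll fit bare ssDNA in our buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). For now, I can use contour length L = 0.565 nm/nt, persistence length p = 0.72 nm, stretch modulus S = 800 pN and kT = 4.11 pN·nm. Full coupling predicts x(80) − x(40), or about 0.60 − 0.55 = 0.05 nm/nt. Our signal is close enough to make coupling my leading explanation, so I won't convert it into length per protein. I'm assuming that one strand initially bears the load, which is reasonable because low salt favors peeling over base-paired S-DNA.

The deciding measurement needs a true single strand. I'll attach both beads to one strand, remove the other with exonuclease, confirm that the bare tether follows the model, and repeat at 80 pN in the same buffer. If most of the shortening goes, it required the complement.

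A smaller signal might also mean less protein bound. I'll get koff from washout, kon = (kobs − koff)/c from the observed binding rate at concentration c, and occupancy from c/(c + koff/kon). The mutant will help if binding proves irreversible, and it will test whether coupling needs oligomers. Similar rates on both substrates would let me keep the old kinetics, but would not validate the old amplitudes.

For the structural model, I'll measure the single strand at several forces, since tension suppresses compaction. Equilibrating at high force and fitting a rapid release will separate contour length from persistence length. Below about 10 pN, I must allow for lengthening as secondary structure is disrupted.

This protein may not bridge strands at all, and none of these measurements shows a bridge directly. If the comparison supports coupling, I'll describe it as an inference.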